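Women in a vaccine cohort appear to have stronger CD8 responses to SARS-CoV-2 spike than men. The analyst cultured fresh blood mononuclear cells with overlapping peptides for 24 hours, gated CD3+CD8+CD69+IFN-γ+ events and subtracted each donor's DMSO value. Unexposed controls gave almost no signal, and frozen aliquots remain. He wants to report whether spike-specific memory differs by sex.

After 24 hours with peptides, most IFN-γ+ cells can be MAIT, γδ and NK bystanders, activated by IFN-γ from the truly specific cells.

**1. Why do his controls fail to establish specificity?**

Bystanders need a real response to start them off. DMSO wells and unexposed donors largely lack one, so the extra signal survives subtraction and resembles memory. Activated bystanders are also CD69+.

**2. How might this create a difference between the sexes?**

Most MAIT cells fall inside the CD8 gate, and their abundance varies with sex, age and donor. If roughly one in ten responds, each percentage point of the gate they occupy adds about 0.1 percentage points to the result. Equal memory can thus look unequal.

**3. What should he do with the remaining aliquots?**

He should repeat with about eight hours of stimulation, or keep 24 hours and expand the panel. From live, single CD3+ cells, he should remove TCRγδ+ and Vα7.2+CD161-high events before selecting CD4 or CD8. He can then compare IFN-γ+ percentages among conventional CD8 cells, after subtracting DMSO controls gated the same way.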